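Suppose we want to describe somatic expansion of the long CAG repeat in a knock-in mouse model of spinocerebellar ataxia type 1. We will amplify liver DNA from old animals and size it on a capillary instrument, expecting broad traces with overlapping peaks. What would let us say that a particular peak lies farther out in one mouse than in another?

Each fitted peak comes from amplifying, sizing and fitting, so its position combines the animal's value with measurement error. One trace cannot separate them. R6/1 striatal peaks shift between reactions, and these might too. Therefore estimate the standard deviation, s, from six to eight independent PCRs of one extract. Unless peaks recur with s well below the differences sought, report group means or try averaging. Standard error d requires (s/d)² reactions, with three to five per mouse as a tentative floor and each peak's reproducibility reported. Measure s in one old liver first.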